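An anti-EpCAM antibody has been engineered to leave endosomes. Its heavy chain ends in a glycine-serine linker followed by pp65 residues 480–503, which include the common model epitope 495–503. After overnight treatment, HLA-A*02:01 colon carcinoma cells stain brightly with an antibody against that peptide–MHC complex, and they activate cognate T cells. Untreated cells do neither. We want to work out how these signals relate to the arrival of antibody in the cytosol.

Begin with the two ways a complex can form. A fusion can reach the cytosol, where the proteasome releases a peptide that passes through the transporter TAP, is trimmed by ERAP1, and travels to the surface on MHC-I. Alternatively, an epitope whose C-terminus is already finished can load surface MHC-I from outside, despite its upstream attachment. Therefore:

Signal above baseline = cytosolic presentation + surface loading.

Residue 503 is the epitope's C-terminal anchor, so this construct permits both terms, and the second can be most of the total. Controls can reveal that term, but only redesign removes it.

1. Eliminate surface loading by continuing the native sequence past 503. The epitope now needs a cut before it can bind.
2. Preserve cytosolic presentation by making that tail long enough. One residue blocks loading, but expect no presentation with fewer than seven, probably because the proteasome removes short tails poorly. Aim for 13–16.
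3. Retain about 15 native upstream residues, since an epitope joined straight to the linker may go unpresented. This gives roughly 480–516.
4. Use cold, which halts uptake, to isolate the surface term. Incubate several tail variants for 3 hours at 4 °C and, separately, for 18 hours at 37 °C. Start near 4 µM for staining or 0.2–1 µM for T cells. Take the strongest variant that signals only when warm.
5. Test each link in the route. An escape-deficient carrier and receptor-negative, HLA-matched cells should each give background. TAP knockout should substantially lower presentation. Inhibiting the proteasome, ERAP1, or ER-to-Golgi transport should nearly abolish T cell activation while sparing responses to pulsed minimal peptide. Partial inhibition suggests mixed routes. Read interferon-gamma, because drug toxicity confounds lysis.

The mechanisms are inferred, the upstream length is unoptimized, and the numbers rest on one epitope and platform, so let step 4 settle your design.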